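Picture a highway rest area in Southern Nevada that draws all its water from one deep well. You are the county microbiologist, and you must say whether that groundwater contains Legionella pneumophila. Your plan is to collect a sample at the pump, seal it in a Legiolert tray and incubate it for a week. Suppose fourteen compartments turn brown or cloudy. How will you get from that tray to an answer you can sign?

Most people would reach first for cysteine-free BCYE and a latex kit. The species normally needs cysteine, so if something grows without it, and neither the serogroup 1 nor the 2–14 reagent clumps, they write "false positive."

Most positive trays from this groundwater do confirm normally. But some wells containing L. pneumophila fail both checks together, giving slow, sparse, typical-looking growth without cysteine and no reaction with Oxoid latex. Among samples here that grow without cysteine, expect about two in three to confirm as the species.

So you write "presumptive," and you use mip qPCR or MALDI-MS, which depend on neither trait. Either largely recovers the missed positives. Above all, test the fluid in the well. Isolating colonies costs at least two more days, and if the explanation is a lookalike growing beside the real organism, a colony from the cysteine-free plate will mislead you. If it is an atypical strain, the fluid works just as well.

Both routes begin with 1 mL from a large positive well, spun at 13,000 × g for 2 minutes.

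For qPCR, suspend the pellet in 200 µL molecular-grade water and give it 10 minutes at 95°C. Put 1 µL into a species-specific mip reaction containing 5 µL SsoAdvanced Probes Supermix, 0.4 µL of each primer, 0.25 µL of 20 µM probe and enough water for 10 µL.

For MALDI-MS, wash the pellet with 1 mL LC/MS-grade water, then suspend it in 300 µL. Add 900 µL ethanol, spin, take off all the liquid and air-dry for at least 5 minutes. Resuspend in 25 µL of 70% formic acid, add 25 µL acetonitrile and spin again. Dry two 1 µL spots of supernatant and cover each with 1 µL HCCA matrix. You need at least one L. pneumophila score above 2.00.

Should your first well not confirm, go on to others among the fourteen. As soon as one does, sign the rest area's report as positive.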